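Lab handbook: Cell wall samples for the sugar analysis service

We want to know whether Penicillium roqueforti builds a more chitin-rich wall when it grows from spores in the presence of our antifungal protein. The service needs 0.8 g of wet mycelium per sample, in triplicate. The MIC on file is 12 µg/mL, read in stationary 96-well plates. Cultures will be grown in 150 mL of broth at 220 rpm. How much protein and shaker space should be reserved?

1. Reserve a pilot first. In shaken flasks dosed at inoculation, even MIC/60 can abolish growth, despite richer broth and more spores.
2. Using the final flasks and conditions, test twofold dilutions from 0.75 to about 0.012 µg/mL, plus untreated controls. Evidence for this shift is narrow, so extend either way until growth is partial.
3. Weigh the harvests and choose reproducible inhibition with usable yield. If nothing grows, dilute further, because extra flasks cannot help.
4. Divide 0.8 g by that yield, round up and triple it. Reserve that many flasks, plus controls. Each treated flask needs dose × 150 mL of protein.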